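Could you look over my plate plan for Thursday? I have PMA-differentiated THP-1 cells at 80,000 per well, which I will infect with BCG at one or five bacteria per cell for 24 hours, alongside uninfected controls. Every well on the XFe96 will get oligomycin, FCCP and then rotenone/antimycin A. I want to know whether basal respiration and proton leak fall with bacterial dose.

Add wells that never receive FCCP. In heavily infected macrophages, FCCP followed by rotenone/antimycin A can push oxygen consumption rate (OCR) above baseline. The software subtracts that final reading as background, so your highest dose could show exaggerated suppression, or even negative basal respiration and leak.

Split each of your three conditions into two arms of at least six wells on the same plate. Give one your planned injections. Give the other oligomycin, vehicle and rotenone/antimycin A at the same times.

After normalizing, take each vehicle well's lowest OCR after rotenone/antimycin A and average within the condition. This is its non-mitochondrial rate, NM. Each dose needs its own, because infection alone can raise it.

- Basal respiration equals the last baseline OCR minus NM.
- Proton leak equals the lowest OCR after oligomycin minus NM.

Check that the arms overlap until the second injection and that leak falls between zero and basal respiration. Evidence for this effect is limited, so compare the arms' final rates. Wherever they agree, the usual calculation is adequate.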